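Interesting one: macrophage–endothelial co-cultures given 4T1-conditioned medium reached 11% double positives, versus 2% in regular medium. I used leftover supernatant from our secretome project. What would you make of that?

I would first check how that supernatant was made. Secretome samples are usually collected without serum, and sometimes concentrated, so you may be comparing starved cultures with fed ones.

I would consider these explanations, in order:

1. Lack of serum is responsible. Serum withdrawal alone can promote macrophage fusion with lymphatic endothelial cells, though this is less certain for other endothelia. Starvation and spent medium can also kill endothelial cells, and macrophages that eat them become double positive without fusing. Restoring serum could remove either effect, so check endothelial counts and annexin V staining. Also confirm that nobody added protease inhibitors to the stock.
2. The cells are stickier or more autofluorescent. Use EDTA in the flow buffer, inspect pulse width, and set gates with single cultures given the same supernatant. Mixing separately treated cells at harvest reveals doublets formed during processing.
3. Material carried over from the 4T1 cells is adding signal, particularly if they express a fluorescent reporter. Spin at 2,000 g for 10 minutes and filter at 0.22 µm to remove cells and large debris.
4. Tumor factors really have increased fusion. That is plausible, since 4T1 cells secrete GM-CSF and other factors that act on macrophages.

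The quickest check is to sort some double positives, or examine a parallel well by confocal microscopy. Hybrids should have one continuous cytoplasm with nuclear contributions from both parents, whereas engulfed material sits in vacuoles and doublets retain a boundary.

For the repeat, compare regular medium, the leftover supernatant, fresh 4T1 supernatant, and the secretome collection medium incubated without cells. Mix the last three 1:1 with fresh serum-free medium, match supplements, and test each with either 1% BSA or your usual final serum concentration. Let the cells attach overnight in serum and wash before switching. Collect the fresh batch without serum for 24 hours from healthy cells at 70 to 80% confluence. Record absolute counts too, because losing single-positive cells inflates the percentage.

If the serum-free collection medium alone also gives about 11%, you need no 4T1 factor to explain the result. If imaging confirms more hybrids than in the matched control across three independent batches, it is worth pursuing, starting with a comparison of vesicle and soluble fractions.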